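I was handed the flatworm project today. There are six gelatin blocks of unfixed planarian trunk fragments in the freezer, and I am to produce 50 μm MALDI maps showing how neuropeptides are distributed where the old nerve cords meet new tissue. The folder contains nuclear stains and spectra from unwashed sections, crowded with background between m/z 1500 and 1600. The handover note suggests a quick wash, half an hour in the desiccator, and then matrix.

I need the wash to clear that background, but it leaves me with very soft, wet tissue. As liquid evaporates from a pore, it exerts a pressure of roughly 2γ/r, where γ is surface tension and r is pore radius. Even isopropanol gives about 0.4 MPa at 100 nm. That could split the very junction I am mapping, and 50 μm pixels will not hide it. Drying speed is absent from the formula, so switching to nitrogen will not help. I need to avoid the liquid–gas boundary altogether, which means borrowing the electron microscopy unit's critical point dryer.

1. I will cut 20 μm sections onto silicon and photograph them.
2. I will give each 10 s in ice-cold 150 mm-scale-free buffer, specifically 150 mM ammonium acetate, followed at once by 30 s in pure isopropanol.
3. I will submerge it straight away in the dryer, in about 10 ml of isopropanol or enough to cover it. This transfer matters most, since drying on the way defeats the purpose. I had better rinse beside the machine.
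4. I will admit bone-dry liquid CO₂ slowly for 90 s and at normal flow for 30 s, then purge for 4 min, extending that if alcohol lingers.
5. I will keep the chamber above 1200 psi and 31 °C for 4 min, ease it down to 550 psi while warm enough to prevent condensation, and vent.
6. I will sublime on about 0.2 mg/cm² of α-cyano-4-hydroxycinnamic acid, then draw peptides into it in a humidity chamber with 1 ml of 5% acetic acid at 85 °C for 225 s.

Support for this is only qualitative, and I may still lose some new tissue. I will therefore start with one block, rephotograph after drying, and confirm that the background is gone and familiar neuropeptides line up with the stained ganglia.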